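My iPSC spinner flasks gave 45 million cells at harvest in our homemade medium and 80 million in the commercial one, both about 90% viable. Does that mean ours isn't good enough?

Not necessarily. Your medium gave about 56% of the commercial yield, which matters if it repeats, but spinner runs vary enough that one comparison can't settle it. Similar viability doesn't mean similar survival either, because cells lost early or lysed during harvest never reach the counter.

I'd run the pair three times from a shared cell pool, after two or three passages of adaptation, matching density, volume, speed and feeding. Count gently but fully dissociated samples on day 1 and daily afterward, including just before harvest. When the gap opens tells you where to look:

1. A gap on day 1 suggests poor survival or aggregation. Match the ROCK inhibitor, usually 10 µM Y-27632, and if your medium lacks albumin, try 0.1% Pluronic F-68 for shear protection.
2. A steadily widening gap suggests weak growth factor activity. FGF2 decays quickly at 37°C, so use fresh aliquots or a thermostable version, and check pH and osmolality.
3. A late gap suggests exhausted medium. Measure glucose and lactate, and feed more from day 3.

If both flasks look equally full and use similar glucose, check for losses during dissociation instead. Compare each harvest with the total predicted by its last sample. If you dissociate by stirring in enzyme, cells grown in your medium may tolerate the shear less well, so look for stringy debris and try a gentle digest in a tube.

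Your medium is good enough if it reliably supplies the cells you need over at least three serial passages, with over 90% OCT4 and TRA-1-60 positivity, a normal karyotype and sound differentiation. Compare cost per million cells, including labor, and use the commercial medium if the saving disappears.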